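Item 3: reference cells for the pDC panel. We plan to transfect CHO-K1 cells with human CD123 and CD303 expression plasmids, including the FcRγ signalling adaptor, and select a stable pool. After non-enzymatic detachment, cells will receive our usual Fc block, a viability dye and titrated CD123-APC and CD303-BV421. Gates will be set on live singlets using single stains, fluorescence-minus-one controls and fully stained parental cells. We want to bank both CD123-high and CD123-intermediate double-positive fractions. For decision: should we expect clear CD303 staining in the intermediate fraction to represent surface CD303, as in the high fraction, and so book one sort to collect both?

FcRγ is included to support CD303 surface expression, but could it also make the cells capture staining antibodies? It is a signalling adaptor with a very short extracellular portion and no immunoglobulin-binding domain. Capture would require an Fc receptor's binding chain, which is not being supplied and is not expected on CHO-K1.

What about the Fc block? If it contains human IgG, some could associate with CD303, a lectin that recognises certain galactose-terminated glycans. That interaction is weak relative to a titrated specific antibody, however, and unlabelled block cannot create BV421 fluorescence. It offers no route to false positives peculiar to the intermediate cells.

Detachment can damage membranes and leave clumps, producing sticky cells or pairing two single-positive cells into one event. The viability and singlet gates address both, while avoiding enzymes preserves the epitopes. Live, unpermeabilised cells also exclude antibody, so CD303 retained inside the secretory pathway will not contribute.

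Could either fluorophore manufacture the other's signal? APC and BV421 use different lasers and have well-separated emissions, with residual spillover covered by single stains and fluorescence-minus-one controls. Any spread from APC would be greatest in the CD123-high cells anyway. Only one antibody carries a polymer dye, so interactions between polymer conjugates do not arise. Fully stained parental cells account for CHO autofluorescence and ordinary nonspecific binding.

Selection does leave a mixture of integration sites and copy numbers. Intermediate CD123 may therefore accompany lower CD303 or less adaptor, reducing the brightness or yield of double positives. That affects how many cells qualify, but it does not change what clear staining above these controls means. Nothing in the preparation gives the intermediate fraction a separate source of signal.

Clear CD303 staining should be read as surface CD303 in both populations. Book one sort and collect both fractions.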